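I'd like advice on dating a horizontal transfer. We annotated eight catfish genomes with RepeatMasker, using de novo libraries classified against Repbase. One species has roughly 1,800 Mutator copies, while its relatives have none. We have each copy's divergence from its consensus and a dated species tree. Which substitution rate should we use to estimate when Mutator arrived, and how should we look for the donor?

Establish that these are Mutator before choosing a rate or donor. Transfer can produce your pattern, but so can one consensus inheriting a wrong database label, and Repbase's fish Mutator entries are doubtful.

Take six-frame translations of those consensuses and profile-align them with independently verified Mutator catalytic domains, comparing hAT and P too. Require the DDE triad and its flanking blocks. Search all eight assemblies by tBLASTn with trusted Mutator transposases, validating hits likewise. Date and trace only confirmed families. Without any, report "none confirmed", because you have no demonstrated Mutator arrival to date.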